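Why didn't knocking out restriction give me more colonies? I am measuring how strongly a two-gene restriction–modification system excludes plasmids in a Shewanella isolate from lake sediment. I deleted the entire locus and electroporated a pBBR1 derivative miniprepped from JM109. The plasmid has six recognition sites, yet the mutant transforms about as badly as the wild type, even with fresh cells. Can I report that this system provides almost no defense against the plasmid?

First make a mutant that inactivates the endonuclease and keeps the methyltransferase working. With unprotected plasmid, divide its transformants per microgram by the wild type's, using log efficiencies from independent batches for the interval. You can claim weak defense only if that ratio is tightly around one. As a control, plasmid from the wild type should give about one regardless.

Your present mutant has lost methylation, which can switch on a previously silent nuclease that targets methylated DNA. JM109 plasmid carries Dcm methylation, so you may have traded one strong defense for another. It isn't known how widespread this is, but two checks address it.

Prepare your plasmid from JM109, the wild type and the full deletion, and put each into all three Shewanella strains. Be suspicious if the full deletion greatly favors its own preparation over the wild type's. That advantage should vanish after another passage through JM109.

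Then grow competent full-deletion cells expressing the methyltransferase alone, with empty vector for comparison. Silencing a second nuclease should rescue methylated plasmid without helping the mutant's own.

If both mutants behave alike with every source, your original comparison stands.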